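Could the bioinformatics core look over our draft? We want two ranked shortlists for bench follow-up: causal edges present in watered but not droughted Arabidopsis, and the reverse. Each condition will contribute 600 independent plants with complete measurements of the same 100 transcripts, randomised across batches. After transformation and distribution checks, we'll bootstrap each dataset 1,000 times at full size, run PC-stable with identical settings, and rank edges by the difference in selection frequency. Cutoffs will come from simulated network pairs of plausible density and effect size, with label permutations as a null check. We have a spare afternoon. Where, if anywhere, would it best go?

A regulatory link first appears as covariation between two transcripts across plants. Batch effects could imitate it, but randomisation keeps them from aligning systematically with treatment. Complete measurements mean that no plants drop out of particular tests, and 600 independent plants on each side prevent an edge from vanishing merely through unequal sample size. Transformation and distribution checks already address gross departures from the test's assumptions.

The link next passes through resampling. Drawing plants with replacement adds noise that the independence tests do not account for, so spurious edges can be selected more often than the nominal threshold suggests. That would matter if frequencies were read as probabilities of truth. Here they are ranking scores, obtained identically in both conditions, with cutoffs calibrated by simulation and checked by permutation. Changing the resampling scheme would buy little.

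Inside the algorithm, an edge could be lost through variable ordering, but PC-stable removes that dependence for adjacencies. A weak edge shared by both conditions could also survive in one dataset and fail in the other by chance. Such differences are what the permutations measure, while the simulated pairs indicate how well real losses can be distinguished from them.

A surviving edge then receives a direction or remains unoriented. Arrowheads are less secure than adjacencies, and an unmeasured regulator can connect two transcripts that do not act on each other. Drought might also weaken a link below detection without abolishing it. These remain risks for individual candidates, but another afternoon with the same observational data would not resolve them. Perturbation at the bench can, and that is already where the candidates are going.

Finally, subtracting frequencies sends consistently shared edges towards zero and condition-specific ones towards opposite ends of the ranking, which supplies both lists without comparing two fragile single graphs.

The draft covers the avoidable errors well enough for its purpose of choosing candidates. The afternoon needs no additional analysis and is best spent starting the work as planned.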